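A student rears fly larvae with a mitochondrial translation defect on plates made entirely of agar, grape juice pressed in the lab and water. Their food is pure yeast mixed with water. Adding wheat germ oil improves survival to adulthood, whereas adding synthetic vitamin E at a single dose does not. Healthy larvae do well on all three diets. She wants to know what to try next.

1. Check the vitamin's purity, dose and uptake first. Why start there?

Degraded material, too little vitamin or poor absorption could each explain the failure.

2. When would testing the base medium come first?

It would if the medium contained a mitochondrial stressor such as the preservative nipagin, which can hide a purified supplement's benefit even while the natural source rescues. Her plates and paste contain no such additive.

3. What if pure, absorbed vitamin fails across doses?

She should test other components of the oil, alone and in combination, on her existing medium.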